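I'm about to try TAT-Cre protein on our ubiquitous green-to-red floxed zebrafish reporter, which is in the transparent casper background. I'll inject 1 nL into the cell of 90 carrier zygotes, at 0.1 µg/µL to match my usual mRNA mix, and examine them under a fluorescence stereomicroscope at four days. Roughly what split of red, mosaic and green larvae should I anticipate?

Most people would worry about pigment concealing green patches, but casper larvae remove most of that difficulty.

Look instead at the word "match". Equal masses aren't equivalent when one substance is a reusable template and the other is what gets made from it. The template goes on producing after injection, while the product merely gets used or degraded.

Your mix supplies 100 pg of Cre with nothing to follow it, and that is probably why this dose fails. Expect green larvae throughout, without even visible mosaics. It would look just like a bad batch of protein.

You need about 1 ng, so load 1 µg/µL and keep your 1 nL drop. Work from the mass concentration of your lot, diluting in ultrapure water on ice that morning. Don't creep up gradually, as even 0.5 ng gives mostly mosaics, and clear toxicity is a feature of 10 ng.

At 1 ng, your 90 carriers should give nearly 60 healthy red larvae and about ten healthy mosaics, with losses like those in control siblings. Call a larva fully converted only when the green is absent. If mosaics predominate and health is good, go to 2 ng.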